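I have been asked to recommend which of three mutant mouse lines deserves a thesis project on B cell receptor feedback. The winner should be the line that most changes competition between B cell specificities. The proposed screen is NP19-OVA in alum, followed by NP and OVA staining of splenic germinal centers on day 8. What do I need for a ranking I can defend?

I need both competitors present. NP19-OVA would leave OVA binders under about 2% of germinal center B cells, so I could discard a line that exaggerates dominance. Stronger avidity is my leading explanation for that imbalance, with buried OVA epitopes the runner-up.

Lighter conjugates admit both populations: NP leads with NP9-OVA, and OVA leads with NP3-OVA. I will confirm that in our controls, then compare each mouse's NP-to-OVA ratio across genotypes. I will recommend a line only after testing both conjugates, giving priority to one whose shift reverses between them.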